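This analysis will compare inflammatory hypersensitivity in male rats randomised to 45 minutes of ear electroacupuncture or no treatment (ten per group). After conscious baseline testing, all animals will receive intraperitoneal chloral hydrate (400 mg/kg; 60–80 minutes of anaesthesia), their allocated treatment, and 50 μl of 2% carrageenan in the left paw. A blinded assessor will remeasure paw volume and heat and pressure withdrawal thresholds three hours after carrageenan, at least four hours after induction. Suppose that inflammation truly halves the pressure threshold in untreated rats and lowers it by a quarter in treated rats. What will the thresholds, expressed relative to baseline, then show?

Your baseline is measured before chloral hydrate and your second test after it, so any lasting anaesthetic effect enters the ratio. Chloral hydrate is converted to trichloroethanol, which sustains the sedation and could slow withdrawal. However, testing comes at least 160 to 180 minutes after the expected end of anaesthesia. Rats clear this metabolite fairly quickly, and it is a poor analgesic at subanaesthetic concentrations. To hide the untreated group's fall, it would have to double thresholds in animals that have been awake for hours. As a rough illustration, even a 10% residual increase would only move the ratios to 0.55 and 0.83, preserving the contrast.

The injection also does more than anaesthetise. Intraperitoneal chloral hydrate can irritate the peritoneum and slow the gut, particularly in concentrated solution, and abdominal discomfort can alter responses elsewhere. Anaesthesia also cools rats, which could delay recovery and early swelling. Both groups receive the same exposure, though, and with a dilute solution and equal warming I would expect these effects to be small beside a halving of threshold. Testing the right paw would help reveal any general shift.

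The ear electrodes involve handling that could produce stress analgesia in a conscious rat. Here the 45 minutes of treatment fit within the 60 to 80 minutes of anaesthesia, so treated animals experience no extra conscious restraint. Carrageenan hypersensitivity is also well developed at three hours, making that a suitable time to measure it.

I would expect the pressure thresholds to show approximately the true effects, at about 50% of baseline in untreated rats and 75% in treated rats. That is a difference of about 25 percentage points, with electroacupuncture halving the inflammatory fall. Residual anaesthesia is unlikely to change that reading.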